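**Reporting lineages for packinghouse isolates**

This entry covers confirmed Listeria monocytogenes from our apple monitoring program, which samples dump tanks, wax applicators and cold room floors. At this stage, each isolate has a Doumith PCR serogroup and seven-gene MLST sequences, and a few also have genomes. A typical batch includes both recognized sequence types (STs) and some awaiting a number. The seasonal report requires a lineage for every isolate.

Most people begin by converting IIb and IVb to lineage I, and IIa and IIc to lineage II. That conversion presumes that lineages III and IV are absent, which the PCR cannot establish. Lineage III can form a substantial share of packinghouse isolates, and some of its strains carry the IIb marker, ORF2819. Use these steps to avoid counting them as lineage I.

1. **Look up the ST.** If its lineage is established, enter it. A new tree would add nothing.

2. **Find the closest profiles to each new ST.** Six alleles shared with a member of an established clonal complex put it in that complex, and such close relatives normally share a lineage. An ST at least two loci from all known types is a singleton and needs placement.

3. **Mark pending isolates.** For a IIb singleton, enter "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)." This keeps a guess out of the totals. Do not rerun the PCR to settle it, since the marker is present either way.

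4. **Build a neighbor-joining tree with references from all four lineages.** This is the deciding step, and an isolate cannot cluster with a lineage you left out. Prefer core-genome MLST allele differences for their resolution. Without a genome, concatenate and align the seven MLST sequences.

5. **Accept only clear clustering.** If branch support is low or the loci conflict, obtain a genome, because seven genes have not resolved the question.

6. **Compare with the serogroup.** Where they disagree, report the tree's lineage, since it rests on far more sequence. Keep the PCR pattern in its own field, and infer no serotype from it.

IIb still usually means lineage I, and a new ST does not prove lineage III. Evidence on the frequency of mismatches is thin, so log ours as they arise.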